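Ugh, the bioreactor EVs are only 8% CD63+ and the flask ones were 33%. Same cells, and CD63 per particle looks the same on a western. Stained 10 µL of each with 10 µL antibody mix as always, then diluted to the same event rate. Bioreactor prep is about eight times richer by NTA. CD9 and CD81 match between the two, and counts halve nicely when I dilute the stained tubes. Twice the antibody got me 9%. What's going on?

My best bet is that the richer prep is too concentrated for CD63 staining in 20 µL. Small, crowded reactions can undercount CD63 severalfold while CD9 and CD81 hold up, and doubling the antibody may not rescue it. Whether antibody supply or access to CD63 is the limit is unsettled.

1. Dilute the bioreactor prep eightfold before staining, and run it beside neat prep and flask EVs. Also stain the diluted prep and flask EVs in 100 µL at the same final antibody concentration, since 33% could be low too. If the preps converge, match particle input and volume from now on and titrate under those conditions.
2. If it stays low, clean it up by SEC and try another clone, since medium components could be masking CD63.
3. If neither helps, CD63 probably sits on fewer or undetectably small vesicles, which a western can't distinguish. Check by single-vesicle imaging.

Your halving counts argue against swarming, but diluting after staining can't test for incomplete labeling.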